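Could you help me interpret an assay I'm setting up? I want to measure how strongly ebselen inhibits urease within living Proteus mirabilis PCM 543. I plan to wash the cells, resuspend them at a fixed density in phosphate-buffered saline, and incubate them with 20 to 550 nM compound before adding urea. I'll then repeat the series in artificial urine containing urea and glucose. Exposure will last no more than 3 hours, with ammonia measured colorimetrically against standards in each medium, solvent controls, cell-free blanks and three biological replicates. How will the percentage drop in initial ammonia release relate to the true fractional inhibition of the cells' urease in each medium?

The percentage drop should match the fractional inhibition of cellular urease roughly one for one in both media, using blank-corrected, linear initial rates against each medium's solvent control.

Urease supplies essentially all the ammonia released. Glucose could let the cells assimilate some and exaggerate the drop, but Proteus normally hydrolyses urea far faster than it uses nitrogen for growth, so the error should be small. Submicromolar ebselen is also well below the concentrations expected to kill these cells, and your matched standards correct for each medium's effect on colour development. The two IC50 values may still differ, since pH, urease induction and compound availability can change how much inhibition actually occurs.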